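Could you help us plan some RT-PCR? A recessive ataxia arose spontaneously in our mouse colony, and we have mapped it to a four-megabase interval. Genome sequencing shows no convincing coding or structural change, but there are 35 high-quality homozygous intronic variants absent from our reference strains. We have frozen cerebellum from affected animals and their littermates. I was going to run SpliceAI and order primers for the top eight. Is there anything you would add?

Eight normal results could persuade you that splicing is intact when the causal variant was never tested. Branchpoint damage can earn a small SpliceAI score or a flat zero, so even a generous threshold can exclude it. Keep that run for pseudoexons and other defects, and make an independent selection from all 35 variants.

Start by locating mouse branchpoints 3–100 nucleotides upstream of the interval's acceptors, pooling experimental and predicted maps for your assembly. BPHunter is a human resource, so don't borrow its coordinates or cutoff. Where you have no map, look for the branchpoint consensus 15–40 nucleotides upstream, although this fallback is unvalidated.

Next, following each gene's orientation, select substitutions and deletions that hit a branchpoint or either of the two preceding bases. A deletion counts even if it starts elsewhere.

Lead with complete motif deletions and changes at the branchpoint or −2. Sites with no backup in their intron deserve most attention, then the two nearest the acceptor where there are three or fewer. A full or relaxed consensus match, agreement among sources and little variation across strains all strengthen a candidate. A pyrimidine exchange at −2 weakens it a little. Conservation can add support, but its absence should exclude nothing.

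Also list every change that introduces an acceptor dinucleotide between a branchpoint and the normal acceptor, regardless of predicted strength.

Set aside some of your eight assays for each group, according to cosegregation and the gene's fit with ataxia. Reordering the final list by SpliceAI would undo this work.

Use flanking exon primers for skipping, and add intronic primers because long retained introns may amplify poorly. Many candidates will be negative, and an abnormal product still needs linking to the ataxia. These rules come from human genetics, so try them on published mouse variants of both types first. They handle insertions poorly and omit distal and newly formed branchpoints.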